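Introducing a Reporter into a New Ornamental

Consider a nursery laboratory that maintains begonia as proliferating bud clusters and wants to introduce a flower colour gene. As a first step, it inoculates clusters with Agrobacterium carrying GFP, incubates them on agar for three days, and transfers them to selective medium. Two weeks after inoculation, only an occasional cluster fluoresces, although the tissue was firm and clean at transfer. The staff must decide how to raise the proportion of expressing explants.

Test longer co-culture periods on nearly dry filter paper before resorting to wounding or vacuum infiltration. The customary two or three days mainly guards against bacterial overgrowth, and it can be too short for the tissue. Bud clusters of Impatiens walleriana, for example, express poorly at that duration and need six or seven days. Barely damp paper makes the wait possible, restraining the bacteria on those clusters for up to ten days. Merely leaving explants longer on agar risks losing them.

Support for this timing is narrow even in impatiens, and it cannot be assumed for begonia. Chamomile and peony favour about three days, while larch callus can be overrun by the fourth. The following impatiens settings are therefore starting values.

1. Excise 5 mm clusters from stocks aged two to seven months and subcultured monthly.
2. Prepare bacteria at an OD600 of 0.5 in half-strength MS, pH 5.4, supplemented with 30 g/L sucrose and 200 µM acetosyringone.
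3. Submerge the explants for 30 minutes at room temperature and draw off the liquid.
4. Arrange ten per 100 mm dish on filter paper given about 40 µL of inoculation medium. Omit agar.
5. Assign four dishes each to three, five, six, seven and nine days at 24°C in darkness, inspecting for desiccation and overgrowth.
6. Transfer each group directly to selective multiplication medium. Impatiens takes 250 mg/L carbenicillin and 50 mg/L kanamycin through elongation, with 35 mg/L kanamycin for rooting, but another species needs its own kill curve.
7. Score the percentage of inoculated explants expressing GFP at a fixed interval from inoculation, noting browning and overgrowth.
8. Repeat the series, and adopt the shortest duration that combines near-maximal expression with healthy regeneration.

Fluorescent explants are not equivalent to stable lines. Rooted plants require uniform fluorescence and molecular confirmation of integration, and each starting explant counts for one independent event at most.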